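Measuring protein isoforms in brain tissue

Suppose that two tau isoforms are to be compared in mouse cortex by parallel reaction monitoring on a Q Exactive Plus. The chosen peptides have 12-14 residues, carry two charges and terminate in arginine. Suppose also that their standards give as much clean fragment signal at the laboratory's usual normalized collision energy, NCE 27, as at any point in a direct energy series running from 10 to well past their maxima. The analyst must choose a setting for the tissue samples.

A hasty verdict that the default must be wasting signal would apply a lesson about short peptides to the wrong targets. The loss arises on this instrument with doubly charged, arginine-terminated peptides of 7-9 residues, around m/z 415-460. Their best direct energy is usually 10-12, although NCE 27 converts to roughly 21. A search confined to the neighborhood of 21 misses it. For such targets, one begins at 10, the lowest available value, and adds 2 per injection until the response declines.

In the present example, the series already reaches down to 10 and extends beyond each maximum. No low optimum can lie hidden outside the search, and nothing within it improves on the routine setting. This is an ordinary outcome for peptides of 12-14 residues. Larger doubly charged ions generally require more energy, and some gain nothing from individual tuning. Assigning them the low values that suit short peptides would risk leaving much of the precursor unfragmented.

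The analyst should retain NCE 27 and proceed to the cortex samples.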